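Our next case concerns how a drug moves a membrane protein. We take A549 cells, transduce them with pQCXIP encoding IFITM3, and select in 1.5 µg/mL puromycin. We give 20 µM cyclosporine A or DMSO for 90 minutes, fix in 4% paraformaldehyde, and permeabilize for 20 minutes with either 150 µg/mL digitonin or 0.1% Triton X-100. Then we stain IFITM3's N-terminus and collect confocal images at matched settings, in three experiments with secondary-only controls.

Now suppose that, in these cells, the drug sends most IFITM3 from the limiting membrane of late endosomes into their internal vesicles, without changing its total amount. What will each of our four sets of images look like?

We would expect the two detergents to agree for control cells and disagree after the drug. Digitonin preferentially opens the plasma membrane, whereas Triton opens internal membranes as well. On the limiting membrane, IFITM3's N-terminus faces the cytosol, so either detergent lets the antibody reach it. After inward budding, it lies inside a vesicle within the endosome, behind two further membranes.

We might wonder whether overexpression undoes this, since excess IFITM3 could traffic differently from the natural protein. That would matter if we were extending the result to endogenous IFITM3. Here, though, we have taken the movement as given in these very cells, and all four sets use the same line. Expression level does not change which side of a membrane the epitope faces, so our expectation holds.

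With DMSO and digitonin, we will see bright endosomal puncta, with rings where endosomes are large enough. DMSO with Triton will look much the same. With cyclosporine A and digitonin, endosomal staining will be much weaker, leaving protein on cytosol-facing membranes and in any endosomes that digitonin has breached. With cyclosporine A and Triton, we will again see bright puncta at roughly the control total, perhaps with rings filled in, as the internal vesicles are too small to resolve. The signal retained with Triton tells us that the protein has been hidden without being lost.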